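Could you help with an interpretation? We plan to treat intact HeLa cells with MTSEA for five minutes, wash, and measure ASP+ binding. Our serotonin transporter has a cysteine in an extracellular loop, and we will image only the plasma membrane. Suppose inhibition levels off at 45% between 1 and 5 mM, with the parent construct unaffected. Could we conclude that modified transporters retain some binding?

Yes. A partial response to something applied from outside does raise the question of whether it arrived, since sheltered targets look resistant. With a cytoplasm-facing cysteine, the membrane restricts MTSEA enough to leave transporters unmodified, and you would have to titrate detergent before interpreting the remainder.

That explanation needs a membrane between reagent and residue. Your loop faces the bath, and you measure only surface transporters, so there is none.

Keep the cells intact and omit detergent. Subtract the signal remaining in 10 μM fluoxetine and normalize to reagent-free cells. A plateau with rising MTSEA would then support a real partial effect of modification on binding under your assay conditions.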